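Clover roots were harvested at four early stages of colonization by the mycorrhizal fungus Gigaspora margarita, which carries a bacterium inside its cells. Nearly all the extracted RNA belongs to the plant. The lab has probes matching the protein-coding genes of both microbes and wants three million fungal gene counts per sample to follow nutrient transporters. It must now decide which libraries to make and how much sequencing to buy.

Start with what is in the tube. Most RNA from each partner is ribosomal, and hybridization capture enriches baited molecules without perfectly excluding the rest. Even slight leakage from so large a pool can rival a rare organism's messages. Because eukaryotic rRNA genes are repeated, those reads often map to several places and yield no gene counts.

Now follow N reads. A fraction t maps to the fungus, and a fraction c of those is countable coding sequence. Counts therefore equal N × t × c, so N = desired counts / (t × c).

Bacterial c can reach 0.9 from total RNA, but this does not predict fungal c. Budget 0.2-0.3 from total RNA and 0.45-0.55 after poly(A) selection, taking the low ends for sparse colonization. Selection can raise t too. Assuming t values of 0.25 and 0.5 for illustration, three million counts cost 60 million reads without selection and about 13 million with it. The procedure follows from this gap.

1. Divide the RNA first. Capture the fungus from poly(A)-selected libraries and the bacterium from total RNA. Share a total RNA library only if material is short, and do not select when the transcripts you want lack tails.
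2. Match the baits to the counting annotation, since unbaited genes mostly disappear. Screen them against microbial and clover rRNA, and omit rRNA-overlapping genes from counts. The route of carryover is unsettled, so screening is no guarantee.
3. Compute N and add a margin for duplicates.
4. Pilot the least colonized roots, because these fractions have limited support and vary between labs. Map to all three partners at once, keeping multimappers, and measure t, c, multimapping and rRNA. Recompute N, and consider rebuilding any rRNA-dominated total RNA library with selection.
5. Subsample the finished data to verify that the number of detected genes levels off, as weak transcripts are lost first.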